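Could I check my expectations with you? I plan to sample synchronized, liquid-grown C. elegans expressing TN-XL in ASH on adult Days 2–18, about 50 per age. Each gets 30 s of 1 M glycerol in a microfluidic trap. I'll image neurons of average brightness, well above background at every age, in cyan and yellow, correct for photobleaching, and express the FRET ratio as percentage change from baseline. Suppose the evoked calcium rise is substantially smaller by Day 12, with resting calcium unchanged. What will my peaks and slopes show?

I start with what ratiometric imaging takes for granted in the young, transparent animals where it is usually used: the light comes mainly from the sensor, the baseline is comparable between animals, and calcium stays within the sensor's working range. I need those things to hold in older worms too.

My first concern is that old worms accumulate autofluorescence and may express different amounts of sensor. Steady background can shrink a percentage ratio change even when the calcium response is unaltered. But to mimic a substantial decline, it would have to become a substantial share of the measured light. Your neurons are well above background at every age, ASH lies away from the brightest gut fluorescence, and the ratio largely cancels expression differences. With local background subtraction, bleaching correction and unchanged resting calcium, I expect comparable baselines.

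Next I wonder whether the sensor could hide a real decline. If both young and old responses saturated it, their peaks would look alike. TN-XL has a fairly low affinity, with half-saturation at roughly a couple of micromolar, so even the reduced Day 12 response would need to be well above that. I think this is unlikely in the cell body. The sensor is also fast relative to a rise lasting seconds, so it should preserve differences in slope, although its nonlinear response means that half the signal need not represent exactly half the calcium.

I therefore expect clearly smaller percentage FRET peaks at Day 12 than in the younger adults. The rising slopes should also be shallower, provided the time to peak stays similar or lengthens, because the signal climbs less over that interval. A lower slope would not by itself demonstrate slower kinetics, but your measurement should reveal the reduced calcium response.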